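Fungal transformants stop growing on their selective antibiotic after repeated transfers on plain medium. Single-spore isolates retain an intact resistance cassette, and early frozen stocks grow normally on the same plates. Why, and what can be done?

The likeliest cause is epigenetic silencing of the cassette, which is common with tandem copies or insertions near heterochromatin and goes unchecked without selection. Less likely are loss of some copies from an array, or a small mutation if the cassette was judged intact by PCR alone.

The practical fix is to return to the early stocks, purify single spores on the antibiotic and freeze plenty of aliquots. Keep working cultures under selection and replace them after a few transfers. Check expression of your gene of interest too, since it can be silenced independently of the marker.

To distinguish the causes, compare early and late isolates by RT-qPCR and genomic qPCR, and sequence the cassette with its promoter. Less transcript with unchanged sequence and copy number indicates silencing. Resistance returning after growth with trichostatin A, or 5-azacytidine in species that methylate their DNA, supports this, although a negative result doesn't exclude it. Plating many spores on the antibiotic may also recover resistant colonies, but these often relapse.

If the problem keeps recurring, make single-copy transformants at a known active locus, using a native constitutive promoter and avoiding repeated elements. Test three or more independent lines through five to ten drug-free transfers before committing to one.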